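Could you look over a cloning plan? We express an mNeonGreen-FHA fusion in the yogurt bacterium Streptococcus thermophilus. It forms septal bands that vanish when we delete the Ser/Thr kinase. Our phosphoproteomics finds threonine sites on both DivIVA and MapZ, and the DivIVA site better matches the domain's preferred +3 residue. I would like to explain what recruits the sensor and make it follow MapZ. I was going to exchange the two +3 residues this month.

I would budget for that exchange failing to switch the sensor. DivIVA could keep recruiting while MapZ gains nothing, because whole proteins can offer contacts beyond the peptide and very different amounts of accessible phosphothreonine.

First, identify the recruiter. Make separate threonine-to-alanine mutants and measure septal relative to cytoplasmic fluorescence. Check morphology in your working medium, since defects can depend on it. I will assume DivIVA proves responsible. Losing its site need not send the sensor to MapZ.

Second, express a few FHA domains with different peptide preferences in those strains. If all depend on DivIVA, suspect that its site dominates through abundance, exposure or slow dephosphorylation.

Third, keep the swap as a diagnostic. Exchange positions −2 to +3 and confirm that both chimeras remain phosphorylated. If that fails, do not expect a single substitution to do better.

Fourth, put most of your effort into contacts outside the motif. Run AlphaFold3 with the domain and each complete phosphorylated protein. Similar confidence scores would not mean similar recruitment, so compare interfaces and predicted aligned errors. Look for something only DivIVA touches, including FHA loops away from the canonical pocket.

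Fifth, test that contact from both sides. Change about two residues on DivIVA, change the facing sensor residues to those of a non-recruiting homolog, and combine the changes. Less signal with each, and less again together, would support a role for those surfaces. Verify phosphorylation and sensor abundance, and look for bright clumps, because aggregation can imitate lost binding.

Finally, attempt retargeting without the DivIVA phosphosite. Screen other domains, or give MapZ the secondary surface together with the motif. Accept only signal that needs the kinase and the MapZ threonine, then restore the DivIVA site and retest if your experiment requires it.

Both routes are unproven. The reasoning rests on limited localization evidence and predictions, without measured affinities, so treat the switch as exploratory.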